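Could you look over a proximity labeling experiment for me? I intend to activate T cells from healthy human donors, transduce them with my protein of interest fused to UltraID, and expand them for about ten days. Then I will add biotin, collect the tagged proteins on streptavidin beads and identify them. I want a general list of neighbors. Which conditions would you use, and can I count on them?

Most people would give 50 µM biotin for 10 minutes, but that pulse, effective in FLYRD18 cells, produces no clear labeling in expanded human T cells. You could end up throwing away a good construct. Make 500 µM for 16 hours at 37°C your starting point.

Check first that the fusion is expressed. Include UltraID-GFP and transduced cultures receiving solvent alone, since biotin in the medium may contribute background. Match solvent and activation state throughout.

Can you count on it? No, not with an untried bait. It works for ZFP36L1 and its controls, but isn't established for other proteins. Before scaling up, therefore, try both 50 and 500 µM for 10 minutes, 2 hours and 16 hours. Add untransduced cells to the streptavidin blot, plus a cell line expressing your fusion and given the short pulse. Should you later need kinetics, label separate cultures for 2 to 3 hours each.

Go ahead with the overnight recipe if it labels clearly above solvent-only and untransduced cells with viability intact, and step down to a smaller dose or shorter time wherever that passes too.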